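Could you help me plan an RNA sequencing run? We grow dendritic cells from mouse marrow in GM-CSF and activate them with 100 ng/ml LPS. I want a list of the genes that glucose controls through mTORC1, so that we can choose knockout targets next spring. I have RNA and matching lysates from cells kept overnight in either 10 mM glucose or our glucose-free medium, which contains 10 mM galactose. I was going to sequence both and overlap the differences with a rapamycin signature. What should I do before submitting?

Make a new set of samples in which glucose is lowered and no other sugar replaces it. Your present comparison probably has active mTORC1 on both sides. In galactose these cells stop making the nitric oxide that blocks their respiration, so they make enough ATP to keep AMPK off and mTORC1 on. They still lose HIF1α, as they do with rapamycin. Your overlap could therefore contain convincing HIF1α targets while missing the response you want.

1. Activate fresh cells in normal medium for 8 hours, since early activation needs glycolysis. Wash, change to test media with dialysed serum, and collect about 20 hours later.
2. Pilot 10, 2, 1 and 0 mM glucose. Choose a concentration at which pACC rises, pS6K and pS6 fall, and the cells remain viable. Do not choose it by HIF1α loss.
3. Prepare RNA and lysates from that concentration, 10 mM glucose, 10 mM glucose with 20 nM rapamycin, and 10 mM galactose. Add a control with both sugars, which should resemble glucose alone.
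4. Blot pACC, pS6K, pS6 and HIF1α before submitting, with rapamycin defining the off signal. Check HIF1α activity through Phd3 mRNA, because Hif1a mRNA does not follow the protein.
5. Confirm that galactose lowers glycolysis, which is basal acidification minus acidification after 2-deoxyglucose. It should also raise ATP-linked respiration, which is basal oxygen consumption minus consumption after oligomycin.
6. Sequence, and shortlist genes that move the same way in low glucose and rapamycin. Flag those that also move in galactose, since glucose can affect them without mTORC1 switching off.

The expected pattern comes from qualitative blots in this culture system about a day after activation, so let your own blots decide which samples go forward.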